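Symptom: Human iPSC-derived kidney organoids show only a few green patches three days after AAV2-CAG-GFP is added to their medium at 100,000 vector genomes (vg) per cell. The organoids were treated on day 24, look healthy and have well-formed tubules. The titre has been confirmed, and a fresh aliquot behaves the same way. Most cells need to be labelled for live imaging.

Switch to AAV6, and test it beside your AAV2 with the same cassette. Add each to the medium at 100,000 vg per cell, leaving some organoids untreated. After 72 hours, check cores by confocal imaging and count GFP-positive live single cells by flow cytometry. AAV2 labels only a small minority of human renal epithelial cells even in monolayers, whereas AAV6 can label most, so smaller organoids or a longer wait may achieve little. Evidence in organoids is limited, so let your own comparison decide before changing anything else.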